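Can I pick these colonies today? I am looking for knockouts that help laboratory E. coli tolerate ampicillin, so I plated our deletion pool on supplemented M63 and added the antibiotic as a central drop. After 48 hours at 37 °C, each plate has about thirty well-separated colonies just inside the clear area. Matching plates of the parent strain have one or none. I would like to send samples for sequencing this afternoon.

Your drug is ampicillin, a beta-lactam, and that makes 48 hours a suitable time to pick. Reading at two days is a problem with sulfonamides, where resistant mutants can grow so slowly within the zone that plates need about a week. For other familiar classes on this medium, colonies that are going to appear generally do so within two days. You also have a clear excess over the parent plates.

Go ahead today. Sequence the colonies, keep genes that turn up in at least two separate ones, and retest those candidates with the same 48-hour incubation.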